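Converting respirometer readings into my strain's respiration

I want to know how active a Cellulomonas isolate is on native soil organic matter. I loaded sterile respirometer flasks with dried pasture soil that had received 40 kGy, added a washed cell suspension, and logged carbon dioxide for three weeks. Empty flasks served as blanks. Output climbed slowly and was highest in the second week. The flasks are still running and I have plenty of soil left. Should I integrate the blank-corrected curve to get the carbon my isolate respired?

Best answer: That integral includes carbon dioxide from everything in the soil. Even a high radiation dose can leave living cells, particularly in dry material. After wetting, a handful can grow on the killed biomass and become numerous within a week or two. Empty flasks cannot reveal this.

Set up replicate flasks of the same soil with sterile water, matching moisture and temperature, for the full three weeks. Record their output and plate samples at intervals, including the last day. Keep plates for a week or longer and note the detection limit. Plating matters because even sterile soil can release some carbon dioxide. Also plate your running flasks now, and check each colony type by strain-specific PCR.

If the controls yield no colonies and the isolates are yours, subtract the soil control curve and integrate. If residents appear, subtraction is unreliable because they may compete with your strain. Autoclave moist soil in its final vessels, retest it and repeat, treating all vessels alike because heat alters soil chemistry. How often irradiation fails is uncertain, so let these checks decide.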